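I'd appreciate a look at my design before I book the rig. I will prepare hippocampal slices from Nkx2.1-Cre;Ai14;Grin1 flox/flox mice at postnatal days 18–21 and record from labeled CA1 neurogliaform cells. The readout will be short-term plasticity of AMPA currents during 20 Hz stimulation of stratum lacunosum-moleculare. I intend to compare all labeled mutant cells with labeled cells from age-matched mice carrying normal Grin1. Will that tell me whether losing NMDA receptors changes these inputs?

Yes, that comparison suits your question. A fluorescent label is a poor guide to knockout with Htr3A-Cre, where roughly half of the labeled CA1 neurogliaform cells in young floxed mice retain ratios of NMDA to AMPA current above 1 and must be analyzed apart. You are using Nkx2.1-Cre, however, and its neurogliaform cells lose nearly all synaptic NMDA current by days 16–21, which covers your ages. Record from several animals per genotype, normalize each train to its first response, and pool the labeled mutant cells for comparison with your controls.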